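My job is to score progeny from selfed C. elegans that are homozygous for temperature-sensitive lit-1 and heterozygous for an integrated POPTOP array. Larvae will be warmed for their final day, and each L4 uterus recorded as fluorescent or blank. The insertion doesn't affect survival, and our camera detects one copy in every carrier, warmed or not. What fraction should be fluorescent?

Arrays are often lost during division, but this one is integrated.

I will be viewing a synthetic reporter while disturbing the factor that binds it, so its output might follow that factor's abundance. Indeed, losing the activator LIT-1 can brighten gonadal POPTOP, possibly through retained nuclear POP-1. Labs disagree on this, and anyone assigning Wnt roles should check the direction, along with POP-1 localization and cell fate.

To mislead me, though, brightness would have to enter my answer. Every carrier is detectable, and no amount of POP-1 can light a worm that lacks the transgene. I will score them as planned and expect about three quarters to fluoresce.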